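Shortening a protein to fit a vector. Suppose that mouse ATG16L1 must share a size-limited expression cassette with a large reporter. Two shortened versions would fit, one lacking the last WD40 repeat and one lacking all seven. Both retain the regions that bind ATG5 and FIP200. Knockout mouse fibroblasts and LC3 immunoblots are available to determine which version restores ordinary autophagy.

Expect the smaller cut to do more harm. The repeats close into one propeller, and removing one can abolish LC3 lipidation and even FIP200 binding elsewhere in the protein. Removing all seven leaves activity, but can postpone it by hours and depress basal degradation, defects a late stimulated blot conceals.

Compare both with expression-matched full-length and knockout lines after 0, 1, 3, 6 and 12 hours of starvation, with and without bafilomycin. Measure unstimulated protein turnover separately by pulse-chase. These expectations rest on limited HeLa evidence, and laboratories disagree, so verify them in fibroblasts.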